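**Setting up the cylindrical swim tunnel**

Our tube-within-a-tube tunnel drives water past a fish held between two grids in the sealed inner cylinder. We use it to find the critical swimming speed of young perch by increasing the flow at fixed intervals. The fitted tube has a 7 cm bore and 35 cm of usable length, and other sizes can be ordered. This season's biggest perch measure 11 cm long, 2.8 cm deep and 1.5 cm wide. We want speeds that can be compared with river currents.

1. **Choose a bore that the biggest fish blocks by only about 2%.** Body area is π × depth × width/4, so the diameter for fractional blockage b is √(depth × width/b). These perch need 15 cm. The fitted tube gives nearly 9%, which satisfies the usual 10% rule but may read a fifth to a quarter low. Uneven flow and inhibited tail strokes are the likely causes, even without wall contact.

2. **If flow capacity is limiting, use at least 10 cm.** This keeps blockage under a precautionary 5%. Solid-blocking correction is no substitute, since it recovers only about a fifth of the deficit.

3. **Separate the grids by at least 44 cm.** Four body lengths let the fish dart forward and drop back.

4. **Record the tail from overhead.** Beats that quicken without widening suggest confinement.

5. **Check any narrower tube against the 15 cm one.** Calibrate each, match fish sizes, and keep increments and fatigue criteria identical. The limits are borrowed from one other species, and 5% has not been shown to be safe.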